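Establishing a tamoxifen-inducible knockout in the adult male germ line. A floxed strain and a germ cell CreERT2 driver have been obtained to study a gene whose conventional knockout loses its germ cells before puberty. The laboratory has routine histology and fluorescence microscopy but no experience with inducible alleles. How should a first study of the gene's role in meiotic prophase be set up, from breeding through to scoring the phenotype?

I would start with a short time course, because protein can vanish from nondividing spermatocytes within days. If mutant cells then die and their precursors arrest, late samples contain mostly escapers. First confirm that your driver is active in spermatogonia and early spermatocytes.

Cross Cre-positive null heterozygotes to flox/flox mice carrying a Rosa26 tdTomato reporter. Compare Cre-positive flox/null males, which need only one recombination event, with Cre-positive flox/+ littermates. Inject both to control for tamoxifen and Cre toxicity, and include a few oil-only mutants to check leakiness. Genotype for the deleted allele too.

At eight weeks, give 75 mg/kg tamoxifen intraperitoneally for five days. Dissolve it at 20 mg/ml in corn oil at 37°C, protected from light. Collect three or four males per genotype at 0, 2, 4, 6 and 8 days after the last dose, prioritizing the first three. Timing varies with gene and driver, so extend to two to four weeks if cells survive and depletion keeps improving. Prophase takes about two weeks, so early pachytene samples mainly test maintenance of synapsis, while later ones follow deleted spermatogonia.

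Weigh both testes. Fix one in Bouin's for PAS staging, and divide the other between PFA sections and chromosome spreads. Stain sections for PLZF, SYCP3 and TUNEL, and spreads for SYCP3 with SYCP1, γH2AX or MLH1. Count spermatocytes per staged tubule, since spreads give only proportions. Score about 100 tubules and 100 spermatocytes blind, treating each mouse as one replicate.

Confirm protein loss in the cells you score in every mouse, since the reporter only shows Cre activity. Use the earliest day when most target cells are negative and counts remain near control values.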